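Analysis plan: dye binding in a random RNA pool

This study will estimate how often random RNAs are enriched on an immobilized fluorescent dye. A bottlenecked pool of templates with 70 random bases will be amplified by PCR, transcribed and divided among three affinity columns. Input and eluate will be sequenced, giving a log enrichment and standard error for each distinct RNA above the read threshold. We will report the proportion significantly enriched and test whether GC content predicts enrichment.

The customary analysis treats each distinct RNA as an independent observation, but PCR and transcription errors can surround one founder with many close variants. Because the columns share an input, replication will not remove them. They can distort the proportion, shrink its interval and dominate the GC slope. Our unit will therefore be the sequence family.

We will plot pairwise edit distances and apply single-linkage clustering across cutoffs, choosing one within a plateau of stable membership. Cutoffs suited to peptides may not suit a four-letter alphabet, so ours will come from these data. Without a plateau, we will examine alignments and report sensitivity to the choice.

We will report sequence totals, family totals and family sizes. The member with the greatest weight, w = 1/SE², will represent each family. The primary estimate will be significantly enriched representatives divided by families, with a binomial interval on those counts.

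The GC regression will include a random effect for family and will be checked using representatives alone. All conclusions will be restricted to families abundant enough to detect.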